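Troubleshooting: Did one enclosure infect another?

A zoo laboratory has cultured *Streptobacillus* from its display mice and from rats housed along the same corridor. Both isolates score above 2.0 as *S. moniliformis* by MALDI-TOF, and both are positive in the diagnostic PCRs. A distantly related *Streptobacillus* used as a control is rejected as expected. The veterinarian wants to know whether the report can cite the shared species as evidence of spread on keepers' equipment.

Report both isolates as "*Streptobacillus* sp." and withhold the link unless your library has been validated against the closest relatives. A sister species with only about 90% genome identity can share enough peaks and primer sites to pass both kinds of test. Your control shows only that distant relatives fail, so the enclosures could hold different species.

To find out, sequence nearly all of 16S, including the variable first 300 bases. Expect true members to be almost identical to the type strain, whereas sisters can exceed 98%. Then build a bootstrapped maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates. Name each isolate only if it lies inside a species cluster. Resolve doubts by average nucleotide identity against the type strain, calculated both ways, with 95–96% as the boundary.

Different species rule out a link between these isolates. The same species still needs strain typing.

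This misidentification is thinly documented and laboratories' findings differ, so check your system with a confirmed close relative.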